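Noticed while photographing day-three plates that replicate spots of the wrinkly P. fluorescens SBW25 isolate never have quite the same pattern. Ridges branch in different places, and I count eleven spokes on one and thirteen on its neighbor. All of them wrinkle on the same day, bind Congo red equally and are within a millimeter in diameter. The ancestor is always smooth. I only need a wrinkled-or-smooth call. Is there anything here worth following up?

No, that is normal variation, and you can score the isolate as wrinkled. Ridges form as the growing, matrix-rich colony buckles, and tiny differences in how the drop dried, where cells settled and how moist the agar was decide where the folds start. Genetically identical spots can therefore easily have eleven and thirteen spokes. Your replicates agree on timing, Congo red binding and size, and the ancestor stays smooth, which is all the call needs.

Keep scoring on day three with a simple rule, such as visible ridges across the spot while the ancestor is smooth, and skip the spoke counts. For the photographs, light from a low angle brings out the ridges, and having the ancestor in the same frame makes the difference obvious.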